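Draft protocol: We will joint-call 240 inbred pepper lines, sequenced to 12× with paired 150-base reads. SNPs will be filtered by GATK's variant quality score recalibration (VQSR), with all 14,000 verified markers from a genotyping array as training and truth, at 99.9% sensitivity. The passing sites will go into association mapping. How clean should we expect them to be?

Comments: The reference examples were approved on one instrument, but will set the standard for another. Wherever that happens, some may be badly measured by the second instrument, and a filter told to accept them will probably accept similar errors too.

Here the array vouches for the polymorphisms, while VQSR learns from your read annotations at those positions. The tranche allows it to lose only about 14 markers, so if hundreds are poorly mapped or strand-biased, the cutoff must sink to keep them. I would suspect an inflated SNP list, with artifacts entering the association tests. The evidence is indirect and comes from tomato, so check it in pepper. Verified markers should pass hard filters in your own calls before they train anything.

1. Extract the marker records from the raw joint calls, with their annotations.
2. Remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the cutoffs against your distributions. If none fails, the draft can stand.
3. Recalibrate the raw callset with the survivors as both training and truth.
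4. Examine SNPs passed only with the full list. Blurred population clusters and unusually fast linkage disequilibrium decay would support keeping the cleaned version.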